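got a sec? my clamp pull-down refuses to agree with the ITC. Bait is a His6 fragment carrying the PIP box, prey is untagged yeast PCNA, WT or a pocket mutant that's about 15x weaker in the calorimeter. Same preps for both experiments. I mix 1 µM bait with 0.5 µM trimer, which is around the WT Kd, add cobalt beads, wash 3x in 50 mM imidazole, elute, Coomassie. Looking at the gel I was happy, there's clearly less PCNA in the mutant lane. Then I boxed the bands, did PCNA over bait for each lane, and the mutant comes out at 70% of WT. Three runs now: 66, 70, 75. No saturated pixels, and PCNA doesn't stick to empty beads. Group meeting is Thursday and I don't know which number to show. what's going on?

I'd suspect the division first. Is the bait band stronger in the WT lane? Washing cobalt in 50 mM imidazole can remove His6 bait, and WT PCNA may help it stay on, perhaps by linking several tags. The mutant lane would then lose both proteins, so dividing cancels part of the difference.

Here's what I'd try before Thursday:

1. On your existing gels, calculate mutant over WT separately for PCNA and bait. If bait is consistently higher with WT, compare PCNA alone, given equal bait input and loading. To confirm, run bait alone beside increasing WT and mutant.
2. If bait is even, suspect avidity. Densely packed bait can hold even a mutant trimer at two or three sites, whereas ITC measures individual sites. Spread the same bait over five and twenty times more beads, mixing rapidly, with matching empty-bead controls. The mutant should drop relative to WT.
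3. Run a twofold dilution series of the WT eluate beside the mutant. Coomassie can flatten out without saturated pixels, so see which dilution the mutant matches, and load less if necessary.
4. If nothing shifts it, check the ITC fits, especially the mutant's stoichiometry, since weak curves constrain Kd poorly. Fluorescence anisotropy with a labelled PIP peptide would be a good independent check later.

Show the 15-fold as your affinity result, with the gel as qualitative support and PCNA and bait recovery plotted separately. Keep the 70% only if bait recovery is independent of PCNA. Recovery isn't proportional to Kd anyway: even without avidity, your concentrations predict roughly a fivefold difference in complex.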